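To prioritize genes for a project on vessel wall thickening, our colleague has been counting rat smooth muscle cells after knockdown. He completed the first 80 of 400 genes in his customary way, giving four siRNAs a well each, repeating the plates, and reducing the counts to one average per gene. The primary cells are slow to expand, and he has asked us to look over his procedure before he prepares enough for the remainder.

Since he keeps only gene averages, he may be using four times the necessary cells without gaining reproducibility. We recommend one equal mixture of the four siRNAs per gene, at an unchanged total dose, screened in independent duplicates and ranked by mean plate-normalized score. Spare cultures should test promising genes with other sequences, because rerunning a reagent also reruns its off-target effects. Pooling has a mixed record across labs. He should confirm it on some finished genes by asking whether pools track another vendor's averaged siRNAs about as well as his singles do.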